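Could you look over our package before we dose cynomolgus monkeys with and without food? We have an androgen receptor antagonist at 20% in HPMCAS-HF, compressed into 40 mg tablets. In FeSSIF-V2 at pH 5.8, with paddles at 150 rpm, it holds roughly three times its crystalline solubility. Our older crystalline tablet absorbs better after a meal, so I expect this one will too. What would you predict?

What catches my eye is the HF grade paired with a single fed pH. It hardly dissolves at 5.0–5.5, which falls within the range reported for fed cynomolgus intestine. Food could therefore help your old tablet yet hinder this one.

Your priority is to repeat the run at pH 5.0, 5.5, 5.8 and 6.0, using both tablets in triplicate, alongside FaSSIF. Allow five hours and slow the paddles to 75 rpm to expose any gelling. Determine crystalline solubility in each fluid, and load twice that or more.

Next, add a separate gastric-to-intestinal transfer, and take diffraction patterns of all residues, since drug can crystallize inside undissolved polymer.

Should supersaturation vanish at 5.0–5.5 while the old tablet is unaffected, flag possibly reduced AUC and Cmax and a much later Tmax. Finding crystals reinforces that call, whereas supersaturation at every pH makes trouble less likely.

This reasoning has limited support in animals, so include both tablets in your crossover and collect blood for 48 hours, with overnight draws between hours 8 and 24.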